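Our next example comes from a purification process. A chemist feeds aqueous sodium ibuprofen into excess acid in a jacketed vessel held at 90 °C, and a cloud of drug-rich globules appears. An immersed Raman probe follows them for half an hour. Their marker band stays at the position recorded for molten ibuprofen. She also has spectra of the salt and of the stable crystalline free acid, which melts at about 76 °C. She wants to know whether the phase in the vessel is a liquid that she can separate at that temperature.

Is the match to the melt good enough? Think about when it wouldn't be. In a dissolution bath at body temperature, most drugs are far below their melting points. Their droplets can crystallize, sometimes into an unfamiliar polymorph whose marker band coincides with the melt's, and they may stay perfectly round as they do it. Under those conditions you have to look for a lattice by some independent means, in different parts of the sample and as time passes.

Now look at her two temperatures. The vessel is about fourteen degrees above the melting point of the stable crystal. A metastable form would melt lower still, and water dissolved in the globules only lowers the melting point further. No ibuprofen crystal is going to grow in there and imitate the liquid.

So we read the spectrum in the ordinary way. The band matches molten free acid, and molten free acid is what she has. She should report a liquid ibuprofen-rich phase at 90 °C and carry on with her hot separation, with no further measurement.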